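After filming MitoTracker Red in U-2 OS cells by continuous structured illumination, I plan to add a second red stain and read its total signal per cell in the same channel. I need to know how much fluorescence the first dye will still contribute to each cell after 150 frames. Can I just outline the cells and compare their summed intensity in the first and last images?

Whole-cell intensity counts fluorescence from every compartment, and that is what you need. It misleads when people rank dyes by lasting mitochondrial signal, because MitoTracker Red at 0.5 μM also appears in the endoplasmic reticulum under this imaging. For you, dye in that compartment contributes to the red channel like any other, however it got there.

Outline each cell, subtract a cell-free background and sum the pixels. Use the last image's value as the remaining contribution, and divide it by the first for the fraction left.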